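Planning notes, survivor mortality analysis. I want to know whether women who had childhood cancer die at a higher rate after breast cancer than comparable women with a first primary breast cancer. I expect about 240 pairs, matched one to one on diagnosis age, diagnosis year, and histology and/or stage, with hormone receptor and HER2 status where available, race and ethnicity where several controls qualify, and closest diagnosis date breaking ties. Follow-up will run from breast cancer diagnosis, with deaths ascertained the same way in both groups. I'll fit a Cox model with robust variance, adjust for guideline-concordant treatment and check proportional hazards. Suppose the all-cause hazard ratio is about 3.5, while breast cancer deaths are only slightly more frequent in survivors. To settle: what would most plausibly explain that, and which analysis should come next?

Your matching could leave some imbalance, particularly in race, receptor status and whichever of stage or histology went unmatched. To produce a hazard ratio of 3.5, however, it would have to be enormous. Even a factor that doubles mortality, present in 40% of survivors and 20% of controls, gives only about 1.17. Tumour imbalances would also act mainly through breast cancer deaths, which barely differ, and a year or two of age mismatch adds little.

Your treatment adjustment does a second job, because earlier chest radiation and anthracyclines limit later options, making treatment partly a mediator. Report estimates with and without it, and handle treatment timing so that women need not survive to count as treated. Again, this should mostly affect breast cancer deaths.

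Cause-of-death coding could assign some breast cancer deaths to another malignancy in women with several cancers. That merits record review, but it leaves the all-cause result untouched, and most of the excess would have to be miscoded to reverse the interpretation.

The likeliest explanation is excess death from late effects of childhood treatment, especially other subsequent cancers and cardiac or pulmonary disease. As a rough illustration, if breast cancer causes 80% of control deaths and its hazard ratio is 1.3, other causes need a ratio near 12 to give 3.5 overall. That is credible against the low background mortality of young women.

Next, fit cause-specific Cox models for breast cancer and other deaths, keeping the pair-clustered variance, and plot cumulative incidence with competing risks. The hazards matter because earlier deaths from other causes can mask breast cancer mortality in raw counts. Then break down other deaths by cause and, as numbers allow, by chest radiation and anthracycline exposure.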